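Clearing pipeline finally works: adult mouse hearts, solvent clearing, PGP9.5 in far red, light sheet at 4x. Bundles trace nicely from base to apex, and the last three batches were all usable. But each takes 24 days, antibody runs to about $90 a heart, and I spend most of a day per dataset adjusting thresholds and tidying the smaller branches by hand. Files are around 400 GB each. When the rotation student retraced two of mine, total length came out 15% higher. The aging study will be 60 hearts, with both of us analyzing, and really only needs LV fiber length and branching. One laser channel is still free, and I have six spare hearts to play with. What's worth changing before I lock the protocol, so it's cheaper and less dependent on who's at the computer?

The most valuable change is replacing hand tracing with one fixed, automated analysis, since a 15% observer difference could rival your aging effect. Train an ilastik pixel classifier on young and old crops you've annotated together. Myocytes also make PGP9.5, so label diffuse muscle signal as background and only fiber-shaped profiles as nerve. Then skeletonize with fixed pruning and a size cutoff that 4x reliably resolves. Validate on separate hearts, and move to a 3D U-Net only if that fails. Overlay the student's tracings on yours first, as the disagreement probably lies in the smallest branches.

Use the free channel for autofluorescence, ideally at 488 nm. It provides an LV mask and tissue volume without another antibody, and helps flag lipofuscin in old hearts. Crop to that mask and test twofold downsampling, which cuts working files eightfold if applied on all axes. Keep it only if branching is preserved.

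I'd use two spare hearts with the current protocol, two with half the antibody, and two trimmed to LV plus septum, opened flat, with less solution and incubations a third shorter. Judge them by midwall labeling, and keep your current staining if the results are marginal. Confirm any change in an old heart, where penetration may be worse.

Then reserve one antibody lot, balance ages across overlapping batches, and analyze blind. Report both total length and length per volume, because LV size changes with age.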